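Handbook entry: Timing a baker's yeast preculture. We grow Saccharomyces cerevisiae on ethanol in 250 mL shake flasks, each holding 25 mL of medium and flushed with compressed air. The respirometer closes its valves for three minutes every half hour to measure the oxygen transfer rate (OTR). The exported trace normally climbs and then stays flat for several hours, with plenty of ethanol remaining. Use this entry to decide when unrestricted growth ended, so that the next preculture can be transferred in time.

Take the corner where the plateau begins as the end of unrestricted growth.

1. Confirm the feed, because it determines the expected shape. With only a few percent oxygen, OTR rounds off over hours, probably partly because headspace oxygen falls appreciably. These flasks receive air, so that loss is usually negligible.
2. Fit ln(OTR) against time up to the corner, checking that it is straight, because its slope gives the growth rate.
3. Schedule the transfer shortly before the corner, since the cells still have enough oxygen then.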